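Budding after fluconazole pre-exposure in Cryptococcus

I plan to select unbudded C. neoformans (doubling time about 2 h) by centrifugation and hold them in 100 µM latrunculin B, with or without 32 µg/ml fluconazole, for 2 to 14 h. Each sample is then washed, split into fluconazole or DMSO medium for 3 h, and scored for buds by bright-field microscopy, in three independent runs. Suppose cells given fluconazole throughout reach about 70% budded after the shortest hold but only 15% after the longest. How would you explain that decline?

Latrunculin B blocks budding by disrupting actin, but cells can keep growing, so the hold varies their fluconazole exposure before they attempt a bud. Fluconazole inhibits Erg11 quickly, yet leaves existing ergosterol in place. After 2 h, about one doubling time, most cells should still have enough to bud. Over 14 h, continued membrane synthesis dilutes that supply while abnormal 14-methyl sterols accumulate.

Could the long actin block itself prevent recovery? Latrunculin binds reversibly, and budding normally resumes after washout. Your cells held without fluconazole and released into DMSO also undergo an identical block, so any cost of the hold is already measured. They would have to fall nearly as far for latrunculin to explain the decline. Cells meeting fluconazole only at release should likewise mostly bud.

The best explanation is therefore that fluconazole inhibits budding cumulatively. Briefly exposed cells bud using their existing ergosterol, whereas prolonged exposure alters the membrane until most can no longer initiate the polarized growth that makes a bud.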